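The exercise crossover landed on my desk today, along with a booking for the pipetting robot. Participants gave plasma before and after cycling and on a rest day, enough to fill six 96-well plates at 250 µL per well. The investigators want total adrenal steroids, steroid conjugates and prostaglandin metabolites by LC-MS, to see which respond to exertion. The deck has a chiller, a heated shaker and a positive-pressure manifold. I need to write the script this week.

The easy script would acidify, precipitate and extract, all on the chiller. However, precipitated protein can take analytes with it, and phosphoric acid may cost me more recovery. The station that matters is the heated shaker, where proteinase K can break down the carriers first. These analytes tolerate brief warming, although parent prostaglandins would need a stability test if anyone adds them.

My order of operations will be internal standards, enzyme to 0.4 mg/mL with CaCl2 to 5 mM, and a vigorous 15-minute shake at 37 °C. Only afterwards will each well receive 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Once the plates are mixed and spun cold, the robot can dilute 375 µL of supernatant with 225 µL of water. At around 25% methanol, this goes straight onto a conditioned HLB plate without evaporation.

This has not been widely verified. My pilot plate will therefore include enzyme-free wells and several incubation times, to see whether native yields rise and level off.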